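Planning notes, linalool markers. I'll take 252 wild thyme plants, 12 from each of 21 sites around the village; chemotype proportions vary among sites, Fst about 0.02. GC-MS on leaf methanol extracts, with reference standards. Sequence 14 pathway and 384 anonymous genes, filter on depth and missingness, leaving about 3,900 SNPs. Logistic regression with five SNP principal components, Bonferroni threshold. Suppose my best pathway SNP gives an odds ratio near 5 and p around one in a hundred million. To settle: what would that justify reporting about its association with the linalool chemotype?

Let's start with the margin. Bonferroni across 3,900 SNPs puts our threshold near 1.3 × 10⁻⁵, so we clear it roughly a thousandfold. Reference standards should also make the linalool assignments secure.

Could geography fake the signal? Chemotype proportions vary among sites, so any allele that varies with them could look associated. But an Fst of 0.02 means little background differentiation, and we adjust for five principal components. Our test statistic is about 33 against a threshold of about 19, so it would have to be inflated roughly 1.7-fold to lose significance. That is unlikely here, and the anonymous genes let us check it directly. A site-stratified fit would also cover unusually strong differentiation at this particular locus.

Next, we picked the best SNP, which tends to exaggerate its effect. This far past the threshold, that should be modest, and it doesn't threaten the association itself.

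So we can report that this pathway SNP is significantly associated with the linalool chemotype in these populations, after adjustment for structure and multiple testing. We give the odds ratio near 5, its allele coding and its confidence interval, roughly 3 to 9. It is a well-supported marker in a candidate gene, though it may tag a linked variant without being causal itself.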